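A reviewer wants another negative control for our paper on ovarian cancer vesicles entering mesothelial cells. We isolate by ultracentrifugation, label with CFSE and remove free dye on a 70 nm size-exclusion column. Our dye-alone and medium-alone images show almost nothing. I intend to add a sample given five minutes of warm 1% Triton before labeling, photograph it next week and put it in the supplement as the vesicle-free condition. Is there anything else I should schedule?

Schedule an analysis of that sample itself before calling it vesicle-free. Brief Triton exposure can leave cellular fluorescence essentially undiminished. Your column sorts by size and your dye reacts with protein, so both resistant vesicles and aggregates could give convincing spots. Your existing controls test for neither.

Divide one pellet evenly and process the halves together. Send both eluates for particle counting, fluorimetry and electron microscopy. Should bilayers survive, test longer exposure in a larger detergent volume. Should fluorescent particles remain without bilayers, consider a density gradient. These are sensible precautions without guaranteed success, and the direct evidence comes from just one tumor vesicle source, so repeat the measurements after any change.

For imaging, add the same volume of each eluate and include dilutions of the untreated one to demonstrate sensitivity. Subtract dye-alone area from both, divide treated by untreated, and give a confidence interval over separate isolations. A nonsignificant difference can still hide a partial drop.

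If most fluorescence disappears, tell the reviewer its source is detergent-sensitive. Otherwise, explain that uptake remains possible but the signal cannot yet be assigned to intact vesicles.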